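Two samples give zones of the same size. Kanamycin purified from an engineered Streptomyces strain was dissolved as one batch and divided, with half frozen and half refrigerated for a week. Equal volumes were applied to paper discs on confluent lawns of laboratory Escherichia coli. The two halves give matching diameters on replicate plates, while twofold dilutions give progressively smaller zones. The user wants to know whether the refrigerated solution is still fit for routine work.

The normal practice is to read matching zones as similar activity, which can mislead when the samples are plugs from crowded producer cultures. Crowding may switch on the control, probably by starving it, and mask an ATP-draining construct. Labs report mixed experience of this, so anyone comparing producers should check at 10³, 10⁴ and 10⁵ spores per plate.

Here, both discs carry one purified batch. The only lawn is the indicator, which makes no kanamycin, so there is no control culture to switch on. Keep the confluent lawn and proceed normally.

1. Plot diameter against log₁₀ concentration for the frozen solution's dilutions, and call the slope b.
2. Confirm that both samples lie on the straight part of that curve.
3. Subtract the frozen sample's diameter from the refrigerated sample's on each plate, and average these to obtain Δd.
4. Estimate relative potency as 10^(Δd/b), converting the confidence limits of Δd in the same way.

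If that interval falls within your usual tolerance, use the refrigerated solution. It has lost no activity that this assay can detect.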